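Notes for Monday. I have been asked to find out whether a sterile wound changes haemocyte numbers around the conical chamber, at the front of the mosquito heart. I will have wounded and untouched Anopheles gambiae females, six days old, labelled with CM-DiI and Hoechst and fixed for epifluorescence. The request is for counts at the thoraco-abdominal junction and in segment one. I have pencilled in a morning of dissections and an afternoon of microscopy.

I need to reverse that schedule. Opening the body can leave fewer recognisable haemocytes in segment one and make thoracic ones harder to spot. I would still see a few, so I could undercount without realising it.

I will trim off the head, legs and wings, set each female back upwards, and count through the cuticle at 200–400×, taking only 9–18 µm cells with both stains. Wounds can darken cuticle, so I will check visibility in each group. Both groups get counted whole before I dissect anything.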